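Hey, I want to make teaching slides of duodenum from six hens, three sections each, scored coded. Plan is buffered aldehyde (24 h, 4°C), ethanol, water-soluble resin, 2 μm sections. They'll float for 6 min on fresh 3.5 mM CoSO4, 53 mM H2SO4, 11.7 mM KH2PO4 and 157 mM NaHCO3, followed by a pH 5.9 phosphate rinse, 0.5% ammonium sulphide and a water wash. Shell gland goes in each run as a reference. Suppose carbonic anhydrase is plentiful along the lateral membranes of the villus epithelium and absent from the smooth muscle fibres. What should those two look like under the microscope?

This is Hansson's cobalt method, which shows where the enzyme is active. As the section floats, carbon dioxide escapes from the surface of the medium. Carbonic anhydrase speeds the conversion of bicarbonate to carbon dioxide, consuming protons, so the pH rises locally and a cobalt salt containing phosphate and carbonate precipitates. Ammonium sulphide then turns that deposit into black cobalt sulphide. Cold aldehyde fixation and water-soluble resin generally preserve enough activity for this to work well.

Could cobalt blacken the tissue without any enzyme? The uncatalysed reaction does eventually give a precipitate, but that is mainly a problem with long incubations or aged medium. Six minutes on fresh medium favours the catalysed reaction, and the pH 5.9 rinse removes loosely held cobalt. Any remaining background should be faint, and it would not trace cell borders selectively.

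So the villus epithelium should show crisp dark brown to black lines between neighbouring cells. Where the cells are cut lengthwise, you'll see fine parallel lines running from near the apex towards the base, and where they are cut across, a honeycomb. The smooth muscle fibres should be essentially unstained, showing only the counterstain if you use one. Capillaries or red cells among the fibres may be black because they have their own carbonic anhydrase, which is worth pointing out to students. Staining in the shell gland will confirm that each run worked.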